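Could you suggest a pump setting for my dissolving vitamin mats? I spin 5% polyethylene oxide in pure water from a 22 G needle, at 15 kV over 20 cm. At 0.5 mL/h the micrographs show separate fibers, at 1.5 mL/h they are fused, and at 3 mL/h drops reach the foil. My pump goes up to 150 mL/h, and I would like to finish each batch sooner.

A hasty recommendation to turn the pump right up would give you puddles. Pushing past poor spinning pays with ethyl cellulose in aqueous ethanol, where the cone retracts at 100–150 mL/h and steady jetting gives uniform, porous fibers, possibly because ethanol loss precipitates the polymer in flight. Your solvent is pure water, which evaporates slowly and keeps your polymer dissolved, so the fusion marks a real drying limit. Increase from 0.5 mL/h in 0.1 mL/h steps, image each sample, and keep the highest setting that repeatedly gives dry, separate fibers.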